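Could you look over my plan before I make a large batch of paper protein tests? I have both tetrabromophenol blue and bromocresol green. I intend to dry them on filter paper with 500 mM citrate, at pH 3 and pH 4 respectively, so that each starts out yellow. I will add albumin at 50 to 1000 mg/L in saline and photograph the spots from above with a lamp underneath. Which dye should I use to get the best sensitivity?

Raise each pH by one unit and cut the citrate before comparing dyes. Use pH 4 with 100–250 mM citrate for tetrabromophenol blue, dried separately, and pH 5 with 10 mM for bromocresol green. Insisting on yellow can leave paper calibrations two to three times shallower, and heavy buffering can flatten or curve them further. These settings are only lightly tested, so bracket each by one pH unit in a single triplicate run. Let red-channel slope and linearity at 15 minutes decide, then adjust buffer strength for your eventual samples.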